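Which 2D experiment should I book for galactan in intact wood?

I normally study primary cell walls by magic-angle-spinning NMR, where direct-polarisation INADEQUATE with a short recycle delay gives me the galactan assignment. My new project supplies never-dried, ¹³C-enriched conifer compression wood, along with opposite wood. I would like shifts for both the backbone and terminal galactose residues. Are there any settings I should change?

Best answer: Change the experiment itself. Even never-dried compression wood holds its galactan in a fairly rigid, disordered state. Selecting for mobility therefore helps little, and INADEQUATE yields an incomplete assignment.

Run cross-polarisation proton-driven spin diffusion (CP-PDSD) identically on your two woods. With 30 ms mixing, a C4 slice mostly reports its own residue. Take slices at 78.5 ppm for backbone galactose and 69.5 ppm for terminal galactose, then subtract opposite from compression to reduce cellulose overlap. Match the 89 ppm cellulose signal initially, and believe only peaks that stay put when you adjust that scaling.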